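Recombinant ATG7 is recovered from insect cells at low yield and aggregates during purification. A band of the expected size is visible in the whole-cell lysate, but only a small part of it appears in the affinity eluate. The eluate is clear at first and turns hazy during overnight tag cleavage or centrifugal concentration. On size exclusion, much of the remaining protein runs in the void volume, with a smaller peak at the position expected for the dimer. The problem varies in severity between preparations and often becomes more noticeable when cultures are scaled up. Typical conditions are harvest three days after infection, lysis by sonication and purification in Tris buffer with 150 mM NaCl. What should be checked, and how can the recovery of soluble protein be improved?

Most likely, ATG7 is partly misfolding late in infection, then suffering further from sonication heat and oxidation. Compare lysate, pellet, supernatant and flow-through by western blot. Protein in the pellet implicates expression or lysis, while protein in the flow-through suggests soluble aggregates or poor tag binding.

Try harvesting at 48 to 60 hours, above 80% viability, using low-passage virus and well-aerated flasks, especially when scaling up. Lyse by Dounce in cold 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 1 mM TCEP with protease inhibitors.

Run size exclusion the same day, since aggregates can seed further precipitation. Skip cleavage if possible, concentrate only to 1 to 2 mg/mL with frequent mixing, and flash-freeze the dimer. If solubility remains poor, try expression at 21 °C or an MBP fusion.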